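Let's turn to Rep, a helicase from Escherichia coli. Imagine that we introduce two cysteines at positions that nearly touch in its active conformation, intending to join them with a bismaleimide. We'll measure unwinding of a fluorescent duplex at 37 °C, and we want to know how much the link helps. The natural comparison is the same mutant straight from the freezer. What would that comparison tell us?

It might tell us very little, because cysteines placed close enough for a crosslinker may also bond to each other. This is known for Geobacillus stearothermophilus PcrA N187C/L409C, where a spontaneous disulfide holds the enzyme active. That mutant drives amplification near 65 °C in 10 mM dithiothreitol, or DTT, and is inhibited only beyond about 50 mM.

We have changed the protein, assay and temperature, so we can't borrow that threshold. We do have good reason to check our control.

Take some of the Rep preparation, reduce it, remove the reductant and immediately crosslink it. Now put treated and untreated Rep side by side, at one limiting concentration, in 0, 10, 50 and 100 mM fresh DTT. Why both? DTT cuts disulfides but leaves bismaleimide links intact, so a loss confined to untreated Rep points to a disulfide lock. With no separation, we would try a single-cysteine baseline.

We'll titrate first, then, and make our comparison in whichever dose most inhibits untreated Rep while sparing its crosslinked partner.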